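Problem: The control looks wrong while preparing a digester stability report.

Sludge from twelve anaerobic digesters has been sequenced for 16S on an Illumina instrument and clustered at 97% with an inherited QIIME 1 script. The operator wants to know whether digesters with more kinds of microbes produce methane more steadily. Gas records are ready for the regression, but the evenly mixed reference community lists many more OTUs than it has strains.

Likely cause: The default clusterer, uclust, can leave hundreds of false OTUs, many of them chimeras that passed screening. Contamination can add more.

Avoid: Do not tighten the abundance threshold until the reference count matches. Its abundant strains will survive while scarce sludge organisms disappear, distorting the predictor in your regression.

Remedy: Make sure non-16S reads, including PhiX, were removed before clustering. Discard OTUs totalling fewer than three reads, and try a threshold of 0.00005 × total reads. Inspect each digester's retained OTUs at higher and lower values without consulting the gas records. Relax the threshold if it deletes plausible OTUs plentiful in only a few digesters.

Confirm that every reference strain is present, and align the surplus sequences piece by piece. Pieces matching different strains indicate a chimera, whereas a whole match to a sludge organism suggests contamination. If a several-fold excess remains, trace any contamination and reprocess everything with UPARSE, mothur or a denoiser, which usually leave far fewer artefacts.

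Verification: Rarefy to one depth and refit the regression at each threshold. Treat richness as relative, and disclose any dependence on the threshold.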